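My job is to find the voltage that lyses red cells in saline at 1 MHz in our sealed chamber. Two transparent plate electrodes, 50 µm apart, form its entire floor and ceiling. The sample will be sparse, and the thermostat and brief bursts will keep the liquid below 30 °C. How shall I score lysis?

Heat is the first worry, but red cells rupture thermally near 55 °C, far above my limit.

Simply watching resting cells would be easiest, provided that the treatment can't nudge them somewhere gentler. Over interdigitated strips it does: negative dielectrophoresis moves them to the weak field above the electrode centres, so they survive voltages that lyse flowing cells.

That requires a field gradient. My plates span the chamber at a constant separation, so the field is uniform, with no weak region to enter and no gradient to push cells there. A resting cell receives the field I apply.

I'll use ordinary static observation, then. I'll count intact cells, give a fixed burst, and recount, raising the voltage with fresh fillings until none remain. I'll report that voltage with the gap and burst length.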